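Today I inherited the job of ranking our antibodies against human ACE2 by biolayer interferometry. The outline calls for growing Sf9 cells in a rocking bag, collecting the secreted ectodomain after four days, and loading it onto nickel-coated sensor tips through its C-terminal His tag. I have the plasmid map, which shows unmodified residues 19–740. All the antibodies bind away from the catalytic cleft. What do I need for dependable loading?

These tips need an intact tag, just as nickel resin does. But I am expressing a zinc carboxypeptidase, which can nibble off its own tail inside the bag. I could have normal secretion and nearly empty sensors.

Do I need turnover? No, so I will obstruct the pocket with T371W. That should keep the tag and provide around 10 mg/L. EDTA would protect it too, but leave me a tenth as much at best, so I will add none. Bag culture may behave differently, so I will first compare anti-His and anti-ACE2 blots of the medium.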